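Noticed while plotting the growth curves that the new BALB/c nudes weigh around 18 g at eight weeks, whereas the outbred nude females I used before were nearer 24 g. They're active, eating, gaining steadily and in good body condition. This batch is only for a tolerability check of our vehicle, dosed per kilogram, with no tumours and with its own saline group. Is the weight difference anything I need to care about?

No, around 18 g is normal for an eight-week-old female BALB/c nude. They are smaller than outbred nudes, yours are thriving, and their own saline group gives you the right comparison.

Go ahead, dosing by each mouse's current weight (0.18 ml for 18 g if you use 10 ml/kg) and plotting percentage change from its own baseline.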